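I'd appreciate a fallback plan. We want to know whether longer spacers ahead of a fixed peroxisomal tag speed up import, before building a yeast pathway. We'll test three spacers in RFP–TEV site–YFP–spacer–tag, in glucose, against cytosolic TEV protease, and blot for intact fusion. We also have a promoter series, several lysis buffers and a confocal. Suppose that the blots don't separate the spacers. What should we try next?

Before tuning anything, consider that your assay needs the substrate to leave its enzyme behind when it changes compartment. Transporters that take cargo fully folded don't guarantee that parting. The enzyme can stay attached, resume work inside, and consume the very product you mean to count.

With peroxisomes, that is probably what TEV does. A spacer that hastens import would then gain little intact fusion, and flat blots could persuade you to ignore even a tenfold benefit. Another lysis buffer can't restore protein cleaved before harvest, and changing promoters can leave the bands just as uninformative.

Take the same strains to the confocal. Cutting outside leaves RFP in the cytosol, but cutting inside leaves it in the peroxisome, so images distinguish two histories that look identical on a gel. Use your promoter series to find a single protease level at which all three constructs give measurable RFP in both places. Fast constructs may need the strongest.

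Image live cells with constant settings and no saturation, and define peroxisomes by YFP. Subtract background, then divide peroxisomal by cytosolic mean RFP to obtain B. Turn this concentration ratio into an imported fraction with f = Bv/(Bv + 1 − v), where v, the organelles' share of cell volume, is about 0.0085. Carry forward the spacer with the largest f.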